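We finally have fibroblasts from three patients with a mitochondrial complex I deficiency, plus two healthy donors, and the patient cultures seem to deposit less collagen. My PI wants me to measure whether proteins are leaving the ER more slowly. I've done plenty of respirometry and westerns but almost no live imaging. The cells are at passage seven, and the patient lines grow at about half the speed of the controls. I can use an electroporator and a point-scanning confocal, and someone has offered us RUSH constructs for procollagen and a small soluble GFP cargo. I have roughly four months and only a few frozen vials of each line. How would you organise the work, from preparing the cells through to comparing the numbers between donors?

I'd start with RUSH, with the soluble cargo showing whether any delay is specific to collagen. Both constructs depend on biotin uptake and unhooking, which a metabolic defect might slow, so a shared delay needs independent confirmation.

1. Spend month one expanding, mycoplasma testing and freezing about ten vials per line. Compare at similar passage and confluence, in identical medium with pyruvate and 50 µg/ml uridine. Get a third control if possible.
2. Meanwhile, optimise electroporation on control cells, starting with 1 to 2 µg DNA per half million cells and imaging after 24 to 48 hours. Use biotin-free medium, since biotin causes leakage. If survival is poor, try lentivirus for the small cargo.
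3. In month two, practise imaging at 37°C. Release with 40 µM biotin, plus 50 µg/ml fresh ascorbate, which procollagen needs for folding. Check that more biotin doesn't speed arrival in patient or control cells. Image dim cells every one to two minutes for 60 to 90 minutes, with low laser power and an open pinhole.
4. In month three, collect 15 to 20 cells per line and cargo on each of three days, always including controls.
5. Measure Golgi over whole-cell fluorescence, blinded, and extract time to half maximum. Plot each donor separately. Your sample size is three versus two, so emphasise effect sizes.
6. Use month four to confirm any delay with a ligand-released FKBP aggregation reporter (order it early) and a pulse-chase of endogenous fibronectin, which needs no trigger. Claim generally slower export only if all three agree.

Also blot endogenous procollagen I in lysate and medium, normalised to cell number, because slower growth or reduced synthesis alone could explain the deposition. If live imaging stalls, fix cells at 0, 15, 30 and 60 minutes instead.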